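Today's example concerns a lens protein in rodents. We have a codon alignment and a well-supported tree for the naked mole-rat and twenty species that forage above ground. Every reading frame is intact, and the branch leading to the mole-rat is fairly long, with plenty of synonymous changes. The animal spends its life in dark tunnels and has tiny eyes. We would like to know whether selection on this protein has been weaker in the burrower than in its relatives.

Most of you would label the underground branch as test, run RELAX once and read off the answer. Before we do, let us ask what that label covers.

The model says that ω on the test branches equals ω on the reference branches raised to the power K, where ω is dN/dS. Everything labelled as test shares one K. That becomes dangerous when the label spans several lineages, because one family can drive K above one while another, in the same habitat, is relaxed. With such data you would test the major subclades separately before believing the sign.

But count our burrowers. We have one species on one branch. There is no second test lineage to outweigh it and nothing to divide, so your first instinct is right.

First, inspect the alignment, especially the mole-rat sequence, since misaligned codons can pass for amino acid changes. Second, label its terminal branch as test. Third, explicitly label the surface rodents' branches as reference. Fourth, run RELAX, which compares a model with K fixed at one against a model with K free. Twice the difference in log likelihood is referred to a chi-squared distribution with one degree of freedom. Fifth, check that the fit converged, and compare it with dN/dS from a simple branch model.

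Now read the result in the ordinary way. A significant K below one supports relaxation, and a significant K above one supports intensification. A nonsignificant result is inconclusive, because even a long branch carries limited information.

Finally, report K, the p-value and the branches you used. Keep the claim to this lineage, and do not call the protein useless just because K is low. Genes that are intact and expressed can still be under weakened selection.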